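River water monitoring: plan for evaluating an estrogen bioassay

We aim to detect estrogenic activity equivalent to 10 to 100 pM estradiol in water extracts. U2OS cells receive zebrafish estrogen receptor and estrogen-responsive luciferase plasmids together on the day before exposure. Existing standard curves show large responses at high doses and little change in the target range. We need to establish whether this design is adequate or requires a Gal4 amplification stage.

Most people would first titrate the two plasmids. That changes mean expression while leaving cells with very unequal copy numbers, the likely reason transient assays can overstate EC50 more than a hundredfold. That magnitude comes from a different receptor and host, so we will measure any shift directly.

Before any Gal4 work, we will integrate the constitutive receptor and the reporter on separately marked Sleeping Beauty transposons. Selection will last about ten days, at doses that kill untransfected U2OS cells.

The primary comparison is log EC50 in this pool versus transient co-transfectants across independent runs, with receptor-free controls. All will receive vehicle and 1 pM to 10 µM estradiol in triplicate for 24 hours in the same hormone-depleted medium. Four-parameter Hill fits must show both plateaus.

The design is adequate if 10 to 100 pM gives graded signals exceeding the vehicle mean by three standard deviations. We will screen clones from a borderline pool and amplify only if stable cells remain inadequate. Final validation will cover antagonist blockade, river extracts and successive passages.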